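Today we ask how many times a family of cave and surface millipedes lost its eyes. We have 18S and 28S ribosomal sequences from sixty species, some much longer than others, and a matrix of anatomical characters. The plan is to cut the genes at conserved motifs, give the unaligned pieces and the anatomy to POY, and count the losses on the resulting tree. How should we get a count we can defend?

Fix every position whose homology RNA secondary structure establishes before you count anything. Otherwise POY chooses alignment and tree together, and even under equal costs, nucleotides can slide to suit the anatomy. If cave species merely look alike, molecular disagreement may vanish, and several losses become one. So align to structural templates and load the confident regions as prealigned, gaps included. Leave only ambiguous regions unaligned, each as its own fragment, and keep non-homologous helices apart. Then add anatomy, search, and count. Recount on a molecules-only tree, because anatomy can still influence those free regions.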